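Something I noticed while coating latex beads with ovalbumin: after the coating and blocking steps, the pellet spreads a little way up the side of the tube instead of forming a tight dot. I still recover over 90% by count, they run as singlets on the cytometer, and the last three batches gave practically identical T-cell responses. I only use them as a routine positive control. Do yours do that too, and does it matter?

That is common with protein-coated latex beads, and it doesn't matter here. Coating and blocking change how the beads stick to each other and to the plastic, so in a fixed-angle rotor some stay where they meet the wall instead of sliding to the bottom. The things that would matter are bead loss, clumping and variable potency, and your counts, singlets and T-cell responses cover all three.

Carry on as you are. Just spin with the tube hinge facing outwards and aspirate from the opposite side, so the tip stays clear of the smear.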